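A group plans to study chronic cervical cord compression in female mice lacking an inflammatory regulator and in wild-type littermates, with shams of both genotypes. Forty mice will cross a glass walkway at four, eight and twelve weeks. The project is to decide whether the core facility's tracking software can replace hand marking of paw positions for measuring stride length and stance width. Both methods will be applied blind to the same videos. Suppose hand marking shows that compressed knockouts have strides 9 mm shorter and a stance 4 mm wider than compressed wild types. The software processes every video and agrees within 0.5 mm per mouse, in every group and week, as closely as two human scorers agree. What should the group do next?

The question is whether software can stand in for hand marking, so the useful comparison is between its disagreement and the differences the group needs to measure. Half a millimetre is an eighteenth of the stride difference and an eighth of the stance difference. Even if errors ran in opposite directions in the two genotypes, they could shift a contrast by only about 1 mm.

The main danger would be software that tracks healthy mice well but fails when paws drag or steps become irregular. Here, agreement holds in every group and week, including the compressed knockouts. Good agreement could also come from discarding difficult recordings, but every video was processed. Blinding makes it unlikely that scorers nudged their marks towards the software, and agreement for each mouse means large individual errors are not hiding in group averages.

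Errors on single steps could still cancel within a mouse. That would matter for step variability, but the intended measures are stride length and stance width per animal. Hand marking is also imperfect, yet the software matches it as closely as a second person does, which is a sensible standard for a replacement.

Walking speed or body size might contribute to the shorter strides, and the shams will matter when deciding whether the knockout specifically worsens the response to compression. Those are questions of biological interpretation, though. Both methods see the same crossings, so neither issue undermines their agreement, and further hand marking would not resolve them.

On those results, the group should adopt the software for stride length and stance width and stop routine hand marking. The one precaution is to keep the software version, settings and camera arrangement fixed, since that is the configuration the comparison supports. I am highly confident in this choice for these two measures across the range of impairment tested, and I would not delay for another validation cohort.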